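# Mapping a binding domain when a plate assay is negative

The isolated Sema domain of the homodimeric receptor Semaphorin-7A is negative for binding to the malaria protein MTRAP, as both bait and prey, in a washed plate assay with pentameric preys (AVEXIS). Yet when immobilised for surface plasmon resonance (SPR), it binds with roughly the intact ectodomain's affinity, around 1 µM. Reserving SPR for plate hits can therefore discard the correct domain. When mapping such a receptor, run SPR on the negative fragments before engineering dimers or invoking a multi-domain site.

Loss of the receptor dimer might explain the plate result, but this has not been shown. Alternatively, only a fraction of the fragment may be active. Testing by SPR works either way.

A workable setup uses a streptavidin chip in HBS-EP buffer at 37°C. Capture about 150 response units of biotinylated tag-only reference and, in separate flow cells, approximate molar equivalents of each biotinylated fragment and the intact ectodomain:

target capture = reference capture × construct mass / reference mass

Gel-filter the partner, preferably a monomer, just before use. Inject at 20 µl/min for equilibrium measurements. Regenerate between cycles (a pulse of 2 M NaCl works for this pair), and confirm that duplicate injections superimpose. Fit reference-subtracted plateaus to R = Rmax × C / (KD + C), where C is partner concentration, Rmax is the saturating response and KD is the dissociation constant. Compare fragments with the intact ectodomain in the same orientation.

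To check, inject partner at roughly 0.1 to 10 times the intact KD.

- If a fragment binds saturably with near-intact affinity, place the main site there.
- If only the intact protein binds, first try higher fragment density and assess folding, then try adjacent pairs or forced dimers.
- If the intact protein also fails, fix the assay.

Without SPR, report "binding not detected in the plate assay" and keep those domains as candidates.

This false negative is known for one receptor with a monomeric partner. Whether it extends to other receptors or partners, or whether SPR detects the fragment when injected in solution, is not established. When single domains fail in both assays but a pair binds, as with MTRAP's two thrombospondin repeats, it is right to assign the site to the pair, though that does not prove both domains touch the partner.

Binding on a chip does not settle whether dimerisation is needed. Assign the site to the smallest fragment that retains near-intact affinity, even if its plate result is negative.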